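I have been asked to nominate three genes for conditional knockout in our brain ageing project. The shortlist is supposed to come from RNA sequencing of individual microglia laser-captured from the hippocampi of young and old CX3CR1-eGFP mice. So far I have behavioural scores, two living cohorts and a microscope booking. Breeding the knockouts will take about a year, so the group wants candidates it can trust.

A hurried shortlist could reflect tissue handling more than ageing. If I freeze untreated brains, faint cells will be hard to pick correctly. If I fix them, poorer RNA recovery could hide good candidates. My most important decision therefore comes at harvest.

I can keep eGFP visible without aldehydes. I will perfuse 20 ml of phosphate-buffered saline and 20 ml of 20% sucrose in that buffer, refrigerate each brain overnight in 30% sucrose, and freeze it in −40 °C isopentane. Bright microglia should remain recognizable in 8-µm sections after ethanol, xylene and vacuum drying, with RNA integrity numbers above 8 within reach. As this has only one laboratory behind it, I will first check a dried slide and the RNA in its leftover tissue.

Then I will sequence pools of about 400 cells. Before ranking genes, I want housekeeping-normalized markers to show microglial enrichment over whole tissue, and I will check for macrophages and monocytes. Neighbouring processes contribute RNA too, so each nominee must pass in situ hybridization before anyone starts breeding.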